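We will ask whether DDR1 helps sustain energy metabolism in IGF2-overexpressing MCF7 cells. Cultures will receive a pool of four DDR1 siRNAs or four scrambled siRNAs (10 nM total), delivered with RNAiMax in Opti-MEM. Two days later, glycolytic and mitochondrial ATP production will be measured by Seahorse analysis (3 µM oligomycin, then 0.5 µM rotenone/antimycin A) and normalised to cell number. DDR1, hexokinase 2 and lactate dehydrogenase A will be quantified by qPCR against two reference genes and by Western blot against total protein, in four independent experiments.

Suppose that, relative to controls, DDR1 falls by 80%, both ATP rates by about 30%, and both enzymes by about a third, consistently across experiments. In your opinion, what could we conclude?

The ATP rates are inferred from oxygen and protons, so both need following to the final number. Glucose converted to lactate acidifies the medium, but so does respiratory carbon dioxide. The standard ATP rate calculation subtracts that contribution using oxygen consumption and the medium's buffer factor, so reduced respiration should not masquerade as reduced glycolysis. Oxygen also supports proton leak and non-mitochondrial reactions, but only the oligomycin-sensitive portion is counted towards ATP, and 3 µM should inhibit the synthase fully.

Both signals are then divided by cell number. Knockdown of a collagen receptor might reduce growth or attachment, but counting the assayed wells accounts for that. An artefactual 30% fall would require overcounting knockdown cells by roughly 40%, whereas cells lost after measurement would inflate their rates. The lower enzyme levels, normalised separately to reference transcripts and total protein, also argue against a counting error.

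Further upstream, the siRNAs could reach unintended transcripts. Pooling at about 2.5 nM each dilutes sequence-specific off-target effects, making DDR1 loss the likelier cause, although rescue with resistant DDR1 would establish that more firmly.

The results would support the conclusion that DDR1 helps sustain both glycolytic and mitochondrial ATP production, along with hexokinase 2 and lactate dehydrogenase A expression, in these cells. Neither pathway compensates for the other. They would not establish that the enzyme changes cause the lower flux, whether DDR1 acts directly or through growth signalling and ATP demand, or whether the effect requires IGF2 overexpression.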